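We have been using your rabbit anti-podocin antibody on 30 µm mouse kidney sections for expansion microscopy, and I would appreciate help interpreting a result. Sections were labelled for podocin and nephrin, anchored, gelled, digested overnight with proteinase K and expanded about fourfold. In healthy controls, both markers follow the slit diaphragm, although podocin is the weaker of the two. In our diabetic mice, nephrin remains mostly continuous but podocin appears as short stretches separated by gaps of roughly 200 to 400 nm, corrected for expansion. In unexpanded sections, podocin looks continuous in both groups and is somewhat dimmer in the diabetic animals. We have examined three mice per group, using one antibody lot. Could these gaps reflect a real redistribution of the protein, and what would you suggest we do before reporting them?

They could, but patchy detection of reduced podocin is more likely. It is your weaker marker and dimmer in diabetic mice, so label loss during digestion could create gaps that conventional imaging would not resolve.

The quickest test is to dilute the podocin antibody on healthy sections until their pre-expansion brightness matches the diabetic ones. If similar gaps appear after expansion, labelling density is sufficient to explain them.

Then try staining after heat and SDS denaturation instead of proteinase K, confirm with an antibody against another podocin epitope, and swap fluorophores, avoiding Alexa Fluor 647 before gelation.

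Measure podocin coverage along nephrin traces in 3D, blinded, with each mouse as one replicate. Gaps that survive these checks would support redistribution. Until then, I would report reduced, discontinuous podocin labelling.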